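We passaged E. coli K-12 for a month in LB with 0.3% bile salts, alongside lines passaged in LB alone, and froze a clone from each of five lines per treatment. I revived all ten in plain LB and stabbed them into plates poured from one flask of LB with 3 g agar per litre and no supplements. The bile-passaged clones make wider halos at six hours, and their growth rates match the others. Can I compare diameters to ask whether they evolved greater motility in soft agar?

The usual approach is to compare halo diameters, and its weakness in bile experiments is that bile salts mixed into soft agar can soften it, widening halos without any change in the cells. That requires bile to be in the plates. Yours all came from one flask of unsupplemented medium, and even the inocula were grown without bile. Every clone crossed the same gel, so go ahead with the ordinary comparison.

Use inocula matched for density and growth phase, and incubate the plates together. Measure two perpendicular diameters per halo at the same time point, before any front reaches the rim. Average the replicate plates for each clone, then compare the five bile-passaged values with the five control values, for example with Welch's t-test. Report the difference and its confidence interval, treating each independently passaged line as one replicate.

With growth rates alike, consistently wider halos support a heritable increase in soft-agar motility. You have no need to adjust agar concentrations or measure firmness.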